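Ammonium chloride, which neutralizes acidic cell compartments, can sharply lower virus yield when added midway through replication. Present throughout, the same dose can leave final yield normal, possibly because the cells have time to compensate.

In the marine microbe Schizochytrium, a hairpin RNA silences its target gene less well as the culture ages, even with a promoter chosen for steady activity. A missing amplifying enzyme may be responsible. Both treatments achieve less once they are no longer new.

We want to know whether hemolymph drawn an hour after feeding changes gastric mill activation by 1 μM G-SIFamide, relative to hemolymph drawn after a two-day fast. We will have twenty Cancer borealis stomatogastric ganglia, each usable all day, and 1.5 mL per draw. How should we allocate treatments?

A full day invites testing each ganglion twice. The second test would then resemble the long-treated culture, and whichever hemolymph came last would seem falsely weak. Unlike those cultures, the ganglion needs no continuing treatment. Through an unknown mechanism, a single exposure to peptide in hemolymph suppresses gastric mill activation despite hours of washing, although pyloric acceleration remains.

Assign ten ganglia at random to each donor state. In a 400 μL well, give hemolymph alone for 15 minutes, then the same hemolymph with peptide for 15 minutes, once. Score the rhythm by inferior cardiac bursts of at least one second rather than lateral and dorsal gastric alternation, and compare the groups.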